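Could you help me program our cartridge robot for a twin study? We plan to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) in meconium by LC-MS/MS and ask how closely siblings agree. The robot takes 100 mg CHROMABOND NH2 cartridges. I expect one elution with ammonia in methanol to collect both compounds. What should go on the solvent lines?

You will need extra lines, because that eluent recovers standards well but leaves large interferences with meconium. Include hexane lipid extraction, conditioning and loading, followed by dichloromethane, before reconditioning and loading the sample supernatant. After a methanol wash and drying, collect EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile. In bench experience, EtG and impurities remain bound. Send 1% formic acid in methanol, then methanol, to waste to clear impurities. Dry, and collect EtG with 3% formic acid in methanol. Program two vials per infant, evaporate them separately, and compare siblings using matrix-matched calibration.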